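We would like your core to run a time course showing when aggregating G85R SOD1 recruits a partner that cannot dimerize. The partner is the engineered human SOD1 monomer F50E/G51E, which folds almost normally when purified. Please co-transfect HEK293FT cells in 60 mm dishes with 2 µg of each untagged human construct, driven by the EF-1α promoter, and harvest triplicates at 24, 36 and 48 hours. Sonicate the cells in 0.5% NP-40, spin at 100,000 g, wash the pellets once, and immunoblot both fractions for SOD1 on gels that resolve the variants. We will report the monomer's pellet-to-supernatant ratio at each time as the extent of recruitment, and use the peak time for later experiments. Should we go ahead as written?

Your readout depends on the partner staying soluble unless G85R pulls it into the pellet. That is reasonable for wild-type SOD1, an exceptionally stable dimer, so the question is whether it carries over to F50E/G51E.

Most of the design holds up. Untagged proteins avoid tag artifacts, your gels distinguish the variants, and sonication in detergent followed by a wash should remove most trapped soluble protein. The time points are also reasonable for strongly expressed G85R.

The evidence for the monomer's solubility, however, is that it folds when purified. In your cells it must fold at 37 °C, acquire metals and form its disulfide while being heavily overexpressed, probably beyond the copper supply. Dimerization stabilizes SOD1, and its maturation chaperone CCS docks through the same interface you have altered. The monomer could therefore remain immature and become insoluble with no help from G85R.

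Every dish in your plan contains both proteins, so independent aggregation and recruitment could give the same rising ratio. Even parallel timing would not separate them, because both proteins accumulate after the same transfection. Degradation of soluble monomer could also raise the ratio without adding anything to the pellet.

I would therefore go ahead only with one addition: triplicates at all three times receiving 2 µg of monomer plasmid and 2 µg of empty vector, processed alongside the co-transfections. Please also report the pellet and supernatant signals separately, so that differences in expression are visible. Recruitment would then be supported by insoluble monomer in excess of that control at comparable total levels, and the time of greatest excess would be the one to use later.

I expect some monomer to pellet on its own, possibly enough to account for most of the signal. I am unsure how much, but confident that the experiment as written could not tell you.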